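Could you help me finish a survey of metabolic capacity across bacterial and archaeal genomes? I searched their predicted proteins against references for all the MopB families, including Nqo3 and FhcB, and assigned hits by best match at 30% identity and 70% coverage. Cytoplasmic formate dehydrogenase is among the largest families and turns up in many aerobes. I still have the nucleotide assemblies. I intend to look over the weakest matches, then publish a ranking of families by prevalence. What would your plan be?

The most important change is to inspect the metal ligand in every formate dehydrogenase hit, including the strongest. Nqo3/NuoG of complex I has the same fold and N-terminal iron-sulfur domains, but no molybdenum or tungsten cofactor. Scores barely reflect that difference, so a substantial share of your hits could be NuoG despite your Nqo3 references. That share is not well established, and you will have to measure it.

1. Repeat the search on the assemblies and translate the whole genes. Protein predictions often end at a selenocysteine codon, so make sure that position survives both translation and alignment.

2. Align all candidates with characterized formate dehydrogenases and Nqo3 proteins. Use an enzyme of known structure to locate the metal ligand, keeping it distinct from the iron-sulfur cysteines.

3. Retain sequences with cysteine or selenocysteine in that column. Exclude those that align well but lack it, and classify fragments and ambiguous alignments as unresolved. Handle FwdB likewise, with FhcB for comparison.

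4. Build a tree and examine gene neighborhoods. Nearby complex I genes point to NuoG, while formate dehydrogenase partners support your label. If many of your aerobes have complex I but seem to have no NuoG, suspect misassignment and add more diverse references.

5. Calculate prevalence as genomes with at least one retained sequence divided by all genomes surveyed. Give it with and without unresolved candidates, state the fraction of hits excluded, and redo the ranking.

Do not apply this residue rule across the superfamily. Some families use serine or aspartate, and AioA and IdrA work without a protein ligand to the metal.

For now, call your hits formate dehydrogenase-like or Nqo3-like homologs, and treat the count as an upper bound on detected carriers. Even after screening, the ligand alone will not establish substrate, activity or reaction direction.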